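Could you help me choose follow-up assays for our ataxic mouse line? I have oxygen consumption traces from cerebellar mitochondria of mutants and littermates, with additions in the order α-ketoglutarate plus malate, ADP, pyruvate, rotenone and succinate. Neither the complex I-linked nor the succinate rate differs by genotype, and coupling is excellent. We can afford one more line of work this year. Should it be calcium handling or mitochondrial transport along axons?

Most people would cross respiration off and pick between the remaining options. Your traces cannot yet clear complex II, though. In brain mitochondria, α-ketoglutarate with malate can depress the later succinate rate by roughly 40% or more, even after rotenone, and a moderate deficit can vanish under that suppression. The suspected agent is oxaloacetate, which inhibits succinate dehydrogenase and which glutamate helps remove. Excellent coupling does not exclude this.

Before committing the money, divide fresh preparations between two chambers. Keep your present sequence in one. Give the other 10 mM glutamate and 2 mM malate, then 2 mM ADP and 10 mM pyruvate, about 1.5 µM rotenone, and 10 mM succinate. The evidence for this effect is limited, and the pairing will show whether it applies to your line.

Base the decision on absolute succinate rates with glutamate. If mutants fall short, confirm that in a glutamate run with succinate added before rotenone, check complex IV, and fund a direct succinate dehydrogenase assay. If the genotypes still agree, you can reasonably move on to either of your other ideas.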